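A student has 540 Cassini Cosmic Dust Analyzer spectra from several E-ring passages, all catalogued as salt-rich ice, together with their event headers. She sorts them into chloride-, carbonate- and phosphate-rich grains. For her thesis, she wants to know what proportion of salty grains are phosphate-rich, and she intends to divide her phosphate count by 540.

**Why might that division mislead?**

Recordings triggered by arriving Na⁺ lack that line. Chloride- and carbonate-rich grains remain recognizable from their clusters, whereas phosphate-rich grains apparently drop out of the salt-rich catalogue.

**What should she calculate?**

After confirming that her phosphate spectra are concentrated among impact-triggered events, she should divide impact-triggered phosphate spectra by impact-triggered salt-rich spectra. If roughly a third qualify, expect the share to nearly triple.

**How certain is the explanation?**

Few events support it. She can test it by cropping complete spectra just after Na⁺ and reclassifying them.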